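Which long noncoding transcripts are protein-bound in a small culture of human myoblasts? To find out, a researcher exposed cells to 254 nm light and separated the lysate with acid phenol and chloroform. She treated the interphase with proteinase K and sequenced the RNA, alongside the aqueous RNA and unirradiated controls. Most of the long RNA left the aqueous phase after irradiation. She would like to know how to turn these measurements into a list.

If each of n bound proteins crosslinks independently with probability p, and one link suffices, a transcript shifts with probability 1 − (1 − p)ⁿ. Protein recovery scales only with p, which is why scarce samples benefit from mild formaldehyde when proteins are the readout. Here she sequences RNA, and a few links already carry it across, so UV is adequate. She should scale the libraries to each phase's RNA yield, calculate interphase/(interphase + aqueous) per transcript, and list those reproducibly exceeding the unirradiated control.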